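An early effect can be undone before anyone measures it. Monkey blood cells make interferon soon after meeting inactivated virus, but staining detects only what is trapped inside them. Block secretion late, and a species with a brief response appears to have almost none.

Similarly, manganese injected into mouse cortex brightens distant targets on MRI within hours. Some dim by the next day, probably because removal exceeds the dwindling supply, so a late scan undervalues them. Both methods miss something that has already passed.

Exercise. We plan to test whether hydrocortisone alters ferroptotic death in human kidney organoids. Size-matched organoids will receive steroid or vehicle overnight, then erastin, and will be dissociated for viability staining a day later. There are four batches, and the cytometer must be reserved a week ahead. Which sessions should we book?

Solution. The plan leaves a whole day unobserved, long enough for an initial difference to disappear. Early steroid-associated death corresponds to the interferon burst or the bright target. If controls overtake, we would record only benefit.

Unlike those signals, this effect may change sign. In a kidney tubular line, dexamethasone increases erastin killing at 16 hours and reduces it at 24, probably because ferritin induction and reduced labile iron come to outweigh glutathione loss. Organoids need their own check.

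Book a pilot spanning first deaths to extensive control death, starting with 8, 16, 24 and 36 hours. Calculate the steroid-to-vehicle ratio of viable fractions at each. If it crosses one, book sessions before and after the crossing for every batch, measuring ferritin, labile iron and glutathione at both.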